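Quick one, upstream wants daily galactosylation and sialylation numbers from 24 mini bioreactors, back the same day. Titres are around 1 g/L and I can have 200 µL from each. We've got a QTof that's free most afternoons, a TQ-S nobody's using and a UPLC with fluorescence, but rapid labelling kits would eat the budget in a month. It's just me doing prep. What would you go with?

Assuming it's an IgG with only Fc glycans, I'd run tryptic glycopeptide MRM on the TQ-S. It needs no labels and is sensitive enough for minor sialylated forms.

1. Spin out the cells and capture 50 µL of supernatant on about 10 µL of Protein A resin in a filter plate.
2. Wash with PBS, then water. Elute in 100 µL of 100 mM formic acid and bring to about pH 8 with ammonium bicarbonate or Tris.
3. Heat 10 µg at 90 °C for 5 minutes, cool, and digest with 1 µg trypsin for an hour at 37 °C. Acidify and dilute.
4. Inject about 100 ng onto C18, starting with 2 to 25% acetonitrile in 0.1% formic acid on a 6 minute cycle.
5. Monitor doubly or triply charged precursors to m/z 138.1 (often the most sensitive), 204.1 and 366.1, adding 274.1 for sialylated forms.

Keep the source gentle, as it can strip sialic acids. During setup, tune desolvation temperature, desolvation gas and capillary voltage together to minimise asialo signal at the sialylated retention times. On a TQ-S these can matter more than cone voltage, though check that too with short tryptic glycopeptides.

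With a multichannel pipette, expect results in about six hours. Include a reference antibody daily. Glycoforms respond differently, so compare once against conventional 2-AB fluorescence, and use the QTof to confirm precursors and digestion during setup.

If galactosylation matters most, reduced heavy chain on the QTof takes less prep, though it struggles with low sialylation. With Fab glycans, IdeS subunits will separate the two regions.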